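It would be easy to decide from an infrared water index that the underside of a wheat leaf is wetter than the top. Yet the leaf has only one bulk water content. The faces probably read differently because their structure or composition also influences the wavelengths used.

Similarly, a lung culture that passes nanoparticles late may not have sluggish cells. Air-exposed cell lines build surface liquid of very different depths, and a deep layer possibly holds particles up on their way. In both examples, the things being compared differ in an extra respect, which can turn up in the answer.

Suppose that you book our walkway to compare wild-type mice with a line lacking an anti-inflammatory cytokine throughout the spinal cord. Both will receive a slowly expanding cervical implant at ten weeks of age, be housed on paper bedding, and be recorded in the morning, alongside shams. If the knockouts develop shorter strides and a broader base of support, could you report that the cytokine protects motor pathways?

We advise caution whenever a manipulation reaches several systems that influence one readout, because a change in any of them is liable to be assigned to your favourite. Spinal inflammation can affect pain, so sensitivity may intrude on footprints as leaf structure probably does on the water index. More sensitive knockouts would look too weak, and you could report protection where the cytokine's motor effect is absent or opposite.

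Gait alone therefore won't support that claim. Compressed mice can retain more capacity yet walk worse, probably to guard painful limbs. Book von Frey and tail flick sessions at baseline and every second week, allowing an hour's acclimatisation. Book swimming, which minimises paw loading, and rotarod for the endpoint only, as repeated training might serve as rehabilitation. Compare each genotype with its own shams. If knockouts are poorer at both tasks, a motor deficit is supported. If they are better but hypersensitive, suspect guarding, and report gait and pain separately.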